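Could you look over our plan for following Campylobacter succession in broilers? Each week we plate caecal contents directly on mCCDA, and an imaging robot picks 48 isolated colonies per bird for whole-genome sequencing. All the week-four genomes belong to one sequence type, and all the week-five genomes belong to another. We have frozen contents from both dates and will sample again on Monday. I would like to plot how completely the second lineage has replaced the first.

Hold off on claiming replacement. Your robot samples only discrete colonies, which can all belong to a minority lineage while another grows abundantly on the same plate. Extra genomes cannot remove that bias.

Extract DNA from both weeks' frozen contents with bead beating, deeply sequence the porA short variable region, and match the variants to your genomes, checking that porA separates the lineages. On Monday, also harvest and sequence each plate's entire growth, including confluent patches. Plot the direct read proportions as approximate abundance, and use the sweeps to show what is culturable.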